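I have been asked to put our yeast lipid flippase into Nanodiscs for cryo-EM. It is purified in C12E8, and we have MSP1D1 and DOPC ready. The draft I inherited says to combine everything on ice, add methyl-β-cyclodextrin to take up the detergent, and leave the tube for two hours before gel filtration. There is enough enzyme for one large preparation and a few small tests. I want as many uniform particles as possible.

The ice step needs changing. DOPC stays fluid there, but cold cyclodextrin assembly gives fewer, less uniform discs, probably because detergent capture outruns lipid exchange. I cannot count on waiting to fix that. I will prewarm the mixture for 5 minutes at 30 °C, mix in one mole of cyclodextrin per mole of total detergent all at once, hold it there for 15 minutes, and only then chill it. The temperature evidence comes from empty discs, so I will first check an aliquot for a sharp peak and retained activity.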